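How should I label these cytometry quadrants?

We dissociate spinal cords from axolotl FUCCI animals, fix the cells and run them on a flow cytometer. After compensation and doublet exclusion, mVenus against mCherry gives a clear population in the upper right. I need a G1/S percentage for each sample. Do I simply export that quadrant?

That quadrant also holds G2/M cells, since mVenus returns before division. Call it "G1/S or G2/M" until you add an EdU channel. Label up to harvest for longer than G2 plus M (about 9 hours), but not so long that labeled daughters reach G1/S. Short pulses miss both populations. Within the quadrant, EdU-negative events are G1/S and positive events are G2/M, so divide the negatives by all singlets. Check that mVenus-only events remain unlabeled. Reports from different labs conflict, so confirm the second window by time-lapse imaging.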